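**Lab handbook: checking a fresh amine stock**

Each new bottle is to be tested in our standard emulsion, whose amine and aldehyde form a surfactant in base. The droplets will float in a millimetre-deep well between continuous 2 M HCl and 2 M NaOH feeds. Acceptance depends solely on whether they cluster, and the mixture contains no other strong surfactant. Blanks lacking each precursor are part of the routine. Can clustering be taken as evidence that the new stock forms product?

1. Confirm the endpoint. Circulation would mislead, because these feeds produce vortices in this emulsion without any product. This check scores only clustering, which needs both precursors and base.
2. Run the sample and routine blanks at the usual depth and pump rates, so that only composition differs.
3. Read clustering directly as product formation, since no other strong surfactant is present to cause it. No investigation of the flow is needed.
4. Accept the bottle if the complete mixture clusters and both blanks stay dispersed.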